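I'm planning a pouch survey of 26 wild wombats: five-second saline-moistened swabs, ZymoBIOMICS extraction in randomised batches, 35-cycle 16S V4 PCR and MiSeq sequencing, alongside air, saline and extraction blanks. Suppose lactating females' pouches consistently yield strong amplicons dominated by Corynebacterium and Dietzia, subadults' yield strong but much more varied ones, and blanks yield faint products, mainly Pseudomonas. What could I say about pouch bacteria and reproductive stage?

Sequencing 16S amplicons reports the relative abundance of bacterial DNA in a sample, including any introduced by reagents or handling. Thirty-five cycles can amplify traces, so faint products in blanks are expected. Background matters when samples contain so little template that it makes up a large share of their reads.

That could make a nearly empty pouch look diverse, but your results point away from it. Both groups amplify strongly, whereas the blanks are faint and dominated by Pseudomonas, unlike either pouch profile. Randomised extraction also makes it unlikely that a batch effect would track reproductive stage.

You could therefore say that pouch bacterial composition is associated with reproductive stage in these wombats. Lactating females carry a consistent, lower-diversity community dominated by Corynebacterium and Dietzia, while subadults carry a much more varied one. Both genera are plausible inhabitants of mammalian skin.

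Support this with Shannon diversity and a comparison of community composition such as PERMANOVA, treating each animal as one replicate. Report dispersion too, since greater variation among subadults would be part of the finding, and show the blanks alongside the samples.

Describe the two genera as relatively more abundant during lactation, because read proportions do not measure cell numbers. The pattern fits selection by the lactating pouch environment, although this comparison alone does not separate lactation from maturity or show that the bacteria protect the joey.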